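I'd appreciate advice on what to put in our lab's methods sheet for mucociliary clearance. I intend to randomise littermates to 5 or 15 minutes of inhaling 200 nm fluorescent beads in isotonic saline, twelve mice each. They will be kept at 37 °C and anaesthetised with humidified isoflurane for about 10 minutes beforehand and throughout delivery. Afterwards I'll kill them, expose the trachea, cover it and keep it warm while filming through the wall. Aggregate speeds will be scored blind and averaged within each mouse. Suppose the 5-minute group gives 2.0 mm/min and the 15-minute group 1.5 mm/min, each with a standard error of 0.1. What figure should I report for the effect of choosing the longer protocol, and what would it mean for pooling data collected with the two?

I start with the difference, which is 1.5 minus 2.0, or −0.5 mm/min. Treating the groups as independent, its standard error is the square root of 0.01 plus 0.01, about 0.14, giving a 95% confidence interval of roughly −0.8 to −0.2 mm/min.

What gives me pause is that the longer group also gets about 25 minutes of isoflurane against 15, along with more saline and beads. Isoflurane can depress ciliary transport, and it could plausibly account for some or even all of the gap. But does that alter the figure you want? Anyone choosing the longer protocol also chooses the extra anaesthesia, so it belongs in that protocol's effect. It would mislead only if the sheet blamed bead delivery specifically. I also wonder about extra cooling or drying, but warming and humidification should keep both small.

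I would therefore write that the 15-minute protocol, including its longer anaesthesia, lowered measured transport speed by 0.5 mm/min (95% confidence interval about 0.2 to 0.8; twelve mice per group), or about 25% relative to the 5-minute protocol. That is large enough to mimic or mask a biological effect, so the data should not be pooled as interchangeable. Standardise on one duration, and combine existing data only with protocol as a factor and with the groups of interest represented under both. I wouldn't apply a fixed correction, since the shift is imprecise and may differ between strains or treatments.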